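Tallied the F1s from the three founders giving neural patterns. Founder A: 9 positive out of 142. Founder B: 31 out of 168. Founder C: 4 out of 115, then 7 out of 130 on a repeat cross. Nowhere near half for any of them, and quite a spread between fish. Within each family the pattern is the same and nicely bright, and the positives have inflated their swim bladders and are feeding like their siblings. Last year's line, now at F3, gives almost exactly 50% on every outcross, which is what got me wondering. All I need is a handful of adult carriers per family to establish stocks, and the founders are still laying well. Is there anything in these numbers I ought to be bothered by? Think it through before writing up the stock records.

No, these are normal founder numbers. Injected fish have mosaic germlines, so only a fraction of their gametes carry a given insertion, and that fraction varies widely between fish. Your rates are 6.3% for A, 18.5% for B and 4.5% for C (11 of 245), whose two crosses agree within sampling error. Last year's line gives 50% because its carriers have the insertion in every cell, and these F1s should do likewise.

With bright, consistent patterns and healthy larvae, you can go ahead and establish the stocks.

- Raise all the positives from A and C, and about twenty from B. Nine and eleven will probably give you a handful of adults, but another clutch from each is cheap insurance against losses or a skewed sex ratio.
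- Keep the founders until their F1s have bred.
- Outcross F1s individually and found each stock from one fish, since siblings can carry different insertions. Expect about 50% positives with a homozygous reporter partner. Substantially more suggests multiple insertions, which further outcrossing will separate.
- Record the founder, pattern, raw counts and reporter genotype, labeling the percentages as founder transmission rates.

For the records, "Mosaic founder transmission as expected; F1 pattern uniform and larvae healthy; single insertion to be confirmed at F2" would cover all three families.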